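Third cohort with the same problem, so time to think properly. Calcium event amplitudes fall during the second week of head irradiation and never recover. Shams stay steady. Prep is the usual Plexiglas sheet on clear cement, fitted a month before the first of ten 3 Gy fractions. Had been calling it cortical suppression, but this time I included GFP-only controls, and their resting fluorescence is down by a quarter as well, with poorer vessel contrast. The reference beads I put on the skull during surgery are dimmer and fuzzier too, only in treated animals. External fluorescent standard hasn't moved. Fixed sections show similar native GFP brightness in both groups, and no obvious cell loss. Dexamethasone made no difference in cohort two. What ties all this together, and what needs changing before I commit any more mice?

Irradiation is most likely degrading your implanted windows. Plexiglas and cement preparations can lose clarity on this regimen, and neither baselines nor shams control for it. The beads are the strongest evidence, since they lie outside the brain yet become dimmer and fuzzier. The GFP controls, normal sections and stable standard agree, so these data cannot currently support cortical suppression.

Irradiate first and fit windows afterwards, replacing the pretreatment baseline with randomized, age-matched shams implanted at the same time. Try 7 to 14 days after the last fraction, as scalp and weight permit, and allow for slower healing.

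Before another full cohort, pilot that timing in three or four GFP mice per group, continuing through your planned follow-up. Keep the beads, and set a pass mark beforehand, such as brightness and width within 10% of shams.

The mechanism is uncertain. Blur implies scattering, which makes clouding of the cement or its separation from the skull or sheet the best bet. Next is fluid or tissue building up under the cap as irradiated wound margins react. Discoloration of the Plexiglas itself is less likely, because that usually takes far more than 30 Gy and would mainly dim the image.

If a baseline is indispensable, find the failing layer using existing mice. At a terminal session, image the beads and vessels, then repeat after removing the sheet and again after removing the cement, keeping the skull wet. Examine each removed layer beside one from a sham. Meanwhile, make samples of sheet, cement and the full sandwich over beads. Cure them as usual, keep them in warm saline, and give half the same ten fractions, measuring brightness and bead width throughout.

If the samples deteriorate, replace the responsible material and retest. A fused silica coverslip with a minimal layer of a different adhesive is a sensible candidate, whereas ordinary glass can itself darken with radiation. If only the implanted caps deteriorate, improve the edge seal and keep skin margins out of the field where possible. Either fix must pass the same pilot in living mice.

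The old cohorts may be partly salvageable through the timing of large events. Rescaling by bead brightness won't restore amplitudes, because ΔF/F already cancels simple dimming, while blur and added background remain. Real suppression may coexist with the artifact, which the new order or electrophysiology can test.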